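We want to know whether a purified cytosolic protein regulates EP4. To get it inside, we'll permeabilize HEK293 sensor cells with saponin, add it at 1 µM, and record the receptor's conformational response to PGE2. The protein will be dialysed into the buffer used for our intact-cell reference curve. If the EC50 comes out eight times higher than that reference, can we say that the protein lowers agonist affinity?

Carry-over of storage additives would be the standard objection, and your dialysis answers it. What remains is that your means of access also changes the system, while your reference is untouched. Opening a compartment can itself affect how its proteins bind, and any such effect gets credited to whatever was delivered.

Here saponin and your protein arrive together, so a completely inert protein could appear to be a negative regulator.

Prostanoid receptors can lose affinity through disruption alone, even in matched buffer with an unamplified sensor. Your eightfold shift would sit within the five- to tenfold expected after saponin, and in membranes you should allow 10- to 30-fold. Why this happens is unknown, and other labs' results are mixed, so establish it in your hands. Run intact cells, permeabilized cells with dialysis buffer, and permeabilized cells with protein on the same day. Use eight half-log points from 0.3 to 1,000 times the intact EC50, and verify saturation in each. Attribute to your protein only the difference between the two permeabilized curves.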